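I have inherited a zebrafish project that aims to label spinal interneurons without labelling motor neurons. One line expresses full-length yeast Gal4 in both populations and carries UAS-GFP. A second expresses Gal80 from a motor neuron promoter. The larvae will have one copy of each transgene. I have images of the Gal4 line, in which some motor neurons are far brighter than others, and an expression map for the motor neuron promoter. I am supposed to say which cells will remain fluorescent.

A cell turns green when enough uninhibited Gal4 activates the reporter. Gal80 prevents this by binding Gal4, so the outcome depends on how much of each protein that cell makes. A promoter map only shows where Gal80 might be made. Subtracting the whole map could therefore overstate what disappears.

Flies give me a warning here. One copy of Cry-GAL80 shuts off DvPdf-GAL4 in some CRY-containing neurons but leaves the PDF-positive s-LNvs labelled. That evidence is qualitative and cannot tell me which fish cells will escape.

I will provisionally expect loss in moderately driven cells containing the promoter's native protein, and retention where that protein is undetectable. The brightest motor neurons are my candidates for escape.

The real test is to image the exact genotype beside clutchmates lacking Gal80, with matched settings and an independent motor neuron marker. I will inspect axons entering the muscle as well as counting cell bodies. If any stay green, I will try two Gal80 copies and image again before calling the labelling interneuron-specific.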